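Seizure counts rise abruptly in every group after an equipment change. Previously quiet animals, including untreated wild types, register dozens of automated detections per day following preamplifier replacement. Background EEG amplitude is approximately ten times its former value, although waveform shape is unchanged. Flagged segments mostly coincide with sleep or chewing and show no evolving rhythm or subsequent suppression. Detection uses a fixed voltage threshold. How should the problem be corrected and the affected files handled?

The detections are almost certainly false positives caused by a gain mismatch. A tenfold increase with unchanged waveform shape indicates that the new preamplifier has higher gain, or that the software is applying the wrong conversion factor. Ordinary sleep slow waves and chewing artifact now cross the fixed threshold.

Compare the two preamplifiers' specifications and enter the correct gain in the acquisition software. Then pass a known signal, such as a 100 µV, 10 Hz sine wave, through every channel to measure the actual factor, and confirm that the filter settings match. Without a signal generator, estimate the factor from each animal's RMS amplitude in the same sleep state before and after replacement. Leave roughly ±2 mV of input range, or more if previous seizures were larger, reducing hardware gain if necessary.

The affected files should be largely recoverable. Preserve the originals, identify everything recorded since the replacement, and divide copies by the measured factor. Discard the automated counts from that period and rerun the original detector. Check for flat-topped peaks first, because rescaling cannot restore clipped signals. Clipped seizures can often still be counted with video, but should be excluded from amplitude and spectral analyses. Treat unreadable stretches as missing recording time.

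Validate the correction by reviewing the remaining detections and a random sample of unflagged EEG, blind to group. Wild types should return to their former baseline, and known seizures should still be detected. If excess detections persist, compare power spectra across the change, since a wider passband can admit more slow activity and muscle artifact, and filter both periods to a common band.

For future recordings, a threshold scaled to each animal's baseline, combined with a minimum duration of about 10 seconds, will be more robust. Any new detector should be applied to the entire study. Log the replacement date and correction factor, and recalibrate after every hardware change.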